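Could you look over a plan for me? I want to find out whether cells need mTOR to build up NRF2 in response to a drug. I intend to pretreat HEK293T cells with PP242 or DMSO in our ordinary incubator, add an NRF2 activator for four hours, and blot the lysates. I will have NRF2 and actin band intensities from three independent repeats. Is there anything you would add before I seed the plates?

Add Torin1, rapamycin, and serum and amino acid deprivation, each with and without activator. In HEK293T cells at normal oxygen, PP242 prevents drug-induced NRF2 accumulation while those three leave it intact, so your plan could make mTOR look essential. Results differ between labs, so check this in your cultures. Confirm inhibition by blotting phospho-S6K1, phospho-4E-BP1 and phospho-AKT Ser473. PP242 probably acts through another target, although more complete mTORC1 inhibition remains possible. If Torin1 suppresses the markers at least as strongly and still spares NRF2, report a probable off-target effect. If both drugs block induction, seek genetic confirmation before naming mTOR.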